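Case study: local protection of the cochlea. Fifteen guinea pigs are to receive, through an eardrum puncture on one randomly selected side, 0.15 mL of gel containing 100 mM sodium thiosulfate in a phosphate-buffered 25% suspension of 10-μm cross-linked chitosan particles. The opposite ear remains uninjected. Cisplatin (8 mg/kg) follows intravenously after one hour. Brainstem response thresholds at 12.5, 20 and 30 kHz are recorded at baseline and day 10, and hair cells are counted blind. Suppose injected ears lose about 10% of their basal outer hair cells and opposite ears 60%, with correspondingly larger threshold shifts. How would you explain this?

Let's draw two cochleae sharing one bloodstream. Both receive the same cisplatin exposure, which preferentially kills basal outer hair cells and raises high-frequency thresholds. On one side, gel sits against the round window. The 10 μm particles stay in the middle ear, while small, soluble thiosulfate diffuses into the basal perilymph with an hour's head start. Its sulfur binds cisplatin and its reactive aquated forms, producing much less toxic complexes, and it may also limit oxidative damage.

Could thiosulfate be acting through the circulation? We have given 15 μmol, against roughly 10 μmol of cisplatin for a 375 g animal. But it escapes gradually, is diluted through the body and is cleared by the kidneys. Any systemic neutralisation would also benefit both ears, so it cannot explain the asymmetry, and the 60% loss shows that plenty of active cisplatin remained.

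Could the puncture or gel be responsible? Retained gel can dampen sound transmission, but that would worsen thresholds in the injected ear and make us underestimate functional protection. It could not distort the hair cell counts. For the vehicle itself to be the protector, it would have to prevent about five sixths of the loss. Chitosan can bind platinum, but particles outside the cochlea are a poor sink for drug arriving through its blood supply, and muffling ordinary housing noise is unlikely to do that much. A vehicle-only group would formally separate these contributions.

So we would explain this as real local protection by the formulation, most likely because thiosulfate entered the cochlea and inactivated cisplatin there. Basal outer hair cell loss fell by 50 percentage points, or roughly 80%, and the smaller threshold shifts show that hearing benefited too. Whether the treatment preserves cisplatin's antitumour effect, or protects across repeated doses, would need separate testing.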